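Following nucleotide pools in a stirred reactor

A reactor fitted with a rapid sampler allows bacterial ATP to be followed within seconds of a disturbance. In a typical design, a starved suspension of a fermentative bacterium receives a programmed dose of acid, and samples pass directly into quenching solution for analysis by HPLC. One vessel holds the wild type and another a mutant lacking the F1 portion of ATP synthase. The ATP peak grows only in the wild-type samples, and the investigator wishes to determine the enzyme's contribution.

Chromatography identifies ATP reliably, but it does not reveal which reaction made it. Taking the difference between vessels assumes that the mutant retains every other source of ATP. After starvation, however, an F1 deletion may be deficient in substrate-level phosphorylation as well. Conversely, an FO deletion with normal metabolism may accumulate some ATP on acidification. The simple difference can therefore exaggerate the synthase's role. Neither effect is well explained or widely documented, so each prospective blank must be tested directly.

First, verify both deletions and cultivate them alongside the wild type, with matched aeration and a pH that all tolerate.

Second, starve them identically. A starting condition is three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, containing 2 mM magnesium sulfate.

Third, resuspend each batch in 10 mM phosphate and distribute it among three parallel runs. These receive enough HCl for a fall of 3.5 pH units, a mock dose, or glucose to 5 mM. The glucose run is indispensable, since it shows whether those very cells can generate ATP without the synthase.

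Fourth, convert peak areas to ATP per biomass, reporting these values beside any fold changes. Compute R(t) = ΔATP(pulse) − ΔATP(mock), measuring each change from time zero.

Fifth, judge the mutants on glucose. A response far below wild type makes a flat acid trace inconclusive. Where the response is normal, R(wild type) − R(mutant) after acid provisionally measures the ATP requiring intact synthase, and the mutant's own rise is recorded as unexplained. If both mutants fail, no contribution is calculated.

Finally, assay ATP hydrolysis in washed membranes, including wild type exposed to 100 µM DCCD for 30 minutes. This can reveal active F1 in the FO deletion, although it does not show synthesis. The reactor result itself applies to starved cells and cannot establish oxidative phosphorylation during growth.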